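A fly biologist would naturally assume that gut cells left dark by the standard Notch reporter have no Notch signalling. Stem cells do have some, though. A more sensitive reporter shows it, and knocking down Notch removes that faint signal.

My other reading concerns UltraID, which marks neighbouring proteins with biotin. Ten minutes at a low dose suffices in cell lines but can show nothing in primary T cells, possibly through competition for biotin. Hours at tenfold more can work. In each case, conditions suited to vigorous responders hide a modest one.

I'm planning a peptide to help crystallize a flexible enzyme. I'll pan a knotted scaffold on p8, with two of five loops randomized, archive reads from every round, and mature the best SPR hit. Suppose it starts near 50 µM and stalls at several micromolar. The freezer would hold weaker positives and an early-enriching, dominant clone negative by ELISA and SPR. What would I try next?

My shortlist would have come from tests scarcely able to see its best member, so the rejects needn't be inactive. ELISA and SPR would be my insensitive reporter, and repeated multivalent panning probably my longer, stronger pulse. By turning only to the remaining positives, I could overlook a real binder twice. I'd still need an equivalent of the Notch knockdown, because phage can also prosper by growing fast.

I'd try the dominant clone. Such clones can make the best parents, though the success rate is unknown. I'd check whether my confirmed peptide competes with it, then put NNK at each non-cysteine position in turn and pan the pool for two rounds, with and without enzyme. Given enzyme-dependent recovery and preferences, I'd fix the original loops and randomize the other three separately on p8. Then I'd move about ten improved clones to p3 and build on those exceeding twice ELISA background.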